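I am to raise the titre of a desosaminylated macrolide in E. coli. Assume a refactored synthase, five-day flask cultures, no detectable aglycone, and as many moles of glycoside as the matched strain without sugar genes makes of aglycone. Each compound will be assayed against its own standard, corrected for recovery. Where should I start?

An amino sugar changes ionization, but separate standards take care of that. I do notice that an imported pathway is living off a host precursor, an arrangement in which native consumers can leave it short. In some macrolide strains, adding sugar genes inexplicably collapses output despite full conversion, and deleting those consumers recovers much product.

For such a rescue, though, there must be lost output to recover. Mine matches the aglycone-only strain mole for mole, so sugar supply is keeping up with everything the synthase can currently deliver.

I will therefore go straight to the synthase, as usual. I will tune the editing thioesterase and restore the native docking domains, test each change against its parent in biological triplicate, and keep whichever raises absolute glycoside titre.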